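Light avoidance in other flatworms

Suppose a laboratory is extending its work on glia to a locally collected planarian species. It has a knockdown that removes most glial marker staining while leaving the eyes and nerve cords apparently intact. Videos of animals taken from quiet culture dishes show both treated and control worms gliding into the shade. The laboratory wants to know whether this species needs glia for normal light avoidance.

Measure the animals both before and after sustained overstimulation. Glia-depleted planarians can perform almost normally at rest, yet arrive late or never after prolonged shaking under light. Resting videos can therefore understate the defect, and a few seconds of vibration cannot be assumed to reveal it. Glia may clear the transmitters and waste that accumulate during activity, although this explanation is untested.

Begin by finding settings for the new species on spare controls. Try 20 minutes in planarian water on an orbital shaker at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters overhead. Check that the water does not warm, and ease the treatment if control phototaxis suffers.

Next, film a five-minute baseline for each experimental group, starting at the center of the gradient with outside light excluded. Stimulate both groups in matching dishes and volumes, then film again at once. Because recovery time is unknown, skip dark acclimation and stagger batches so that every transfer is equally quick. Retest some unstimulated animals to detect effects of repetition.

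Score position every minute, with darker positions higher, and retain animals that never arrive. Compare each group's mean with the midpoint using Bonferroni-corrected one-sample t-tests, omitting time zero. Then compare the groups directly, allowing for batches and repeated measurements:

D = (knockdown after − knockdown before) − (control after − control before).

A negative D indicates a deficit uncovered by stimulation. Inspect speed and heading to distinguish weak movement from poor orientation, and confirm glial loss afterward, since partial depletion may shrink the effect.

Support for this approach is still thin. Neither the shortest effective exposure nor the separate roles of light and shaking are known. A gene that also acts in other tissues cannot establish that glia are responsible, and the challenge adds little when animals already fail at baseline.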